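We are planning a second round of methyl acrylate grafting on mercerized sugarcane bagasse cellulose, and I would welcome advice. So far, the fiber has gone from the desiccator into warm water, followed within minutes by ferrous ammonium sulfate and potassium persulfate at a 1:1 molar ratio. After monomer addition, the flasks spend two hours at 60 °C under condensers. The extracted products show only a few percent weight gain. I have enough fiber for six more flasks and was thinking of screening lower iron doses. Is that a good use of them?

Spend those flasks on how long the fiber sits in water beforehand. Your bagasse gets only minutes to recover from drying, which probably leaves its pores shut and its grafting sites buried. That can cost nearly the whole yield. Although ferrous iron can scavenge radicals, a 1:1 ratio works well on swollen cellulose, and lowering it may make matters worse.

Weigh out six 0.5 g portions. Stir two slowly for 48 hours and two for 24 hours, each in 100 mL of room-temperature water. Give the last pair their water just before reaction. Graft all six in the water they are in, with identical reagents and heating, under condensers in the hood. You need not exclude air.

After a water wash, 72 hours of Soxhlet extraction with acetone, and drying, express each gain as a percentage of the starting dry mass. The best soak for bagasse is not established, so adopt one day if the soaked pairs agree, and go longer if grafting is still climbing. Should all six stay low, check the actual temperature, persulfate dose and heating time next.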